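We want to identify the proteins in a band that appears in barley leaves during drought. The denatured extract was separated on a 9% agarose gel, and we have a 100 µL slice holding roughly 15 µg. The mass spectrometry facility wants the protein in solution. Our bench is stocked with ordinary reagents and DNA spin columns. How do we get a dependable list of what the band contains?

Identification depends on what reaches the tube, so start with the balance:

Recovery = fraction bound × fraction surviving the rinse × fraction eluted.

A DNA extraction protocol can leave little protein in the flow-through yet return little, which implicates the last term. Heating may oxidize proteins into crosslinked aggregates that stay on silica. That mechanism is inferred, but the remedy is practical: add fresh DTT or β-mercaptoethanol to about 1% before melting. Reductant supplied only during elution is insufficient.

The first term needs 5 M NaI and 1 M NaCl. Adding 1,000 µL of 7.5 M NaI and 400 µL of 3.75 M NaCl dilutes your slice fifteenfold, giving those concentrations and a suitable 0.6% agarose. Add the thiol, adjust to just under pH 5 to help small proteins, heat until dissolved, and load in portions.

The second term requires absolute ethanol, since aqueous rinses strip protein. Elute with 0.1% SDS in 20 mM Tris, pH 8, and arrange detergent removal with the facility.

Expect slight enrichment of small and acidic proteins. The thiol's benefit is loosely quantified, so first compare known loads with and without it.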